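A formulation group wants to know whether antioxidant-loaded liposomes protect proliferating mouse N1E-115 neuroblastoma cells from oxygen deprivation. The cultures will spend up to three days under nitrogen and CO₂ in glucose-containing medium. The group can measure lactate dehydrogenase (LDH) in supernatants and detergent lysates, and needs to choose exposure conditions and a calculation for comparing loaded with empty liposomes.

A supernatant reading is S = B + fT, where B is medium background, T is total cellular LDH and f is the fraction released. Triton lysis gives M = B + T. Therefore f = (S − B)/(M − B), with B measured in cell-free medium and M measured for each condition.

Protection is visible only if hypoxia raises f, which probably requires an energy deficit. Let G be glycolytic ATP supply, P the cost of protein synthesis and H all other costs. ATP falls when P + H > G.

Dropping serum shrinks B, which cancels anyway. It also shrinks P, potentially closing the deficit and leaving almost nothing to rescue. Hence you should use unstarved cells and put 10% serum in the deoxygenated medium.

It also follows that slowing translation should protect. Include 5 µg/mL cycloheximide, and check whether effective liposomes reduce protein synthesis.

This model is inferred from one human line, and some non-neuronal tumour lines respond oppositely. Test it with and without serum at 24, 48 and 72 hours against normoxic partners, choosing conditions where f is intermediate.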